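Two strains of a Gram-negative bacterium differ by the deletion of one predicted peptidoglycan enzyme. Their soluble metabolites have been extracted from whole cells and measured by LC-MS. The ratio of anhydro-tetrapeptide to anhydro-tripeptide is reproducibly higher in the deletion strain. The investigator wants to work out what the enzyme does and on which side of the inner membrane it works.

Let turnover release these two fragments at a combined rate R, with a fraction w already carrying tripeptide stems from the wall. Let c be the fraction of tetrapeptide fragments subsequently imported and trimmed. Ignoring other reactions, the supplies are:

tetrapeptide = R(1 − w)(1 − c)

tripeptide = R[w + (1 − w)c]

Losing a cytoplasmic L,D-carboxypeptidase lowers c. Losing a periplasmic L,D-transpeptidase lowers w. Either raises the ratio, so no amount of replication separates them. Three further measurements follow.

1. To probe c, measure UDP-MurNAc-tetrapeptide. When trimming fails, Mpl makes this precursor abundantly and UDP-MurNAc-pentapeptide declines.
2. To probe w, analyze muramidase-digested sacculi. Transpeptidase loss depletes tripeptide stems, along with 3-3 cross-links and glycine-exchanged stems.
3. Force c toward zero in both strains by deleting the importer gene ampG, and assay cells and supernatant. The ratio becomes (1 − w)/w, so a surviving difference suggests action before import.

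This simplified model gives directions only. It assumes that Mpl accepts tetrapeptides and that no redundant transpeptidase or periplasmic carboxypeptidase intervenes, so verify the protein's location and reaction directly.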